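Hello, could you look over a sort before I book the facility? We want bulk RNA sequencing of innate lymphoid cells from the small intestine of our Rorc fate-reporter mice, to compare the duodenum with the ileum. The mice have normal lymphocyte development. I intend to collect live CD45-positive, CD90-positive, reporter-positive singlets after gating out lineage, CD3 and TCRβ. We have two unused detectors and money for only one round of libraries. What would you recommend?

Spend one of those detectors on CD5 and sequence only the CD5-negative cells. Your strategy admits reporter-labeled αβ T cells that have lowered their surface CD3 and receptor, and CD90 will not separate them. In other tissues they can be some 40–80% of the gate, enough to dominate a bulk profile. The evidence is sparse and does not cover small intestine, so start with a pilot.

First, view CD5 inside your planned gate, positioning the divider with a fluorescence-minus-one control and the preparation's own T cells. Note the positive share for each mouse and segment, as your true yield will fall by that share.

Next, collect both sides and run quantitative PCR for Trac and Trdc, including αβ T cells, γδ T cells and non-T cells as references. Strong Trac in the discarded side points to αβ T cells, though it does not demonstrate rearrangement.

If the check holds, do the full sort and publish the CD5 plot. Call the product fate-mapped ILCs, because identifying current ILC3s takes RORγt staining.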